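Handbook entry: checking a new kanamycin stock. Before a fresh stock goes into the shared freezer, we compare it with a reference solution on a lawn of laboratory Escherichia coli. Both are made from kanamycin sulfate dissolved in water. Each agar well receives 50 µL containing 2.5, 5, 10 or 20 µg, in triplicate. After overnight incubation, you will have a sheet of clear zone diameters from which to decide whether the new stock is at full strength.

Hydrophobic peptides applied in organic solvent can lose their zones at high doses and need a much wider search. Kanamycin sulfate is freely soluble in water, so use the ordinary comparison.

1. Subtract the well diameter from each zone diameter and halve the result, because zone width starts at the well's edge.
2. Plot squared width against log dose, because diffusion predicts a roughly straight, rising line.
3. Fit parallel lines for both solutions, because their horizontal separation gives the log potency ratio.
4. Report that ratio with its uncertainty, because replicate wells vary.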